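A single-molecule spectroscopist would naturally assume that a drug dose which works with one dye will work with another. Yet the receptor modulator BINA, untroublesome under green excitation, raises the background under blue, probably by fluorescing. The faint flashes from labelled proteins then become hard to distinguish.

Likewise, a microscopist imaging the injured cochlea takes brightening to mean calcium. But this tissue can brighten with no calcium indicator present, probably because shrinking cells alter its optics. In both cases, the treatment itself changes the light in the channel reserved for the label.

Consider a worked case.

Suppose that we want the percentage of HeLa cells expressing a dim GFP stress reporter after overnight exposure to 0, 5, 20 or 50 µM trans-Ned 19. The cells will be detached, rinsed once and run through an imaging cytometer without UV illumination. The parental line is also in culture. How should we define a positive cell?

Here too, the treatment may supply light of its own. Trans-Ned 19 corresponds to BINA, and the parental cells to indicator-free cochlea. In conventional flow cytometry, this compound can register as GFP even with the UV laser off, so we should suspect it on the imaging instrument. A threshold drawn on vehicle-treated cells would then admit more negatives at each higher dose, reproducibly imitating a stress response.

The spectroscopist can lower the dose, but here dose is the variable under study, so we must measure the background at each one. Expose parental cells to all four concentrations, matching time, rinsing and acquisition. Take the 99.5th percentile of each as the threshold for reporter cells at that concentration only. Use a common threshold only if the parental distributions show no shift.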